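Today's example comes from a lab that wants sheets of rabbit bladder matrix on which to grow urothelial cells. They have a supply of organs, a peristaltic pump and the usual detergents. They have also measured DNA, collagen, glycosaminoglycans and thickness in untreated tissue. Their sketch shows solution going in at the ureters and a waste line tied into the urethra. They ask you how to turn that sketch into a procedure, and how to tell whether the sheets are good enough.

The biggest change I would make is to give the fluid a wide exit by removing the apex. They want sheets, so they have no need for a closed organ.

You might think a stretched wall would clean better. In the rat, filling leaves two to three times as much DNA and can take away half or more of the collagen and glycosaminoglycans. We suspect that pressure damages the matrix and pooled DNA settles back, but that is unproven. Rabbit settings aren't established either, so treat this rat recipe as the start of a pilot.

First, harvest the bladder with both ureters. Freeze it at −80°C for at least 24 hours, and thaw it at room temperature.

Second, cut away the apex.

Third, connect both ureters to the pump. Rats take 26-gauge needles and 3 ml/min, and you will have to work out both for rabbits. Now watch the organ. If it swells or holds a puddle, unblock or widen the cut.

Fourth, run 1% Triton X-100 for six hours, deionized water for one hour and 1% SDS for two hours. Follow with 24 hours of deionized water.

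Fifth, repeat the baseline measurements and stain with DAPI. You want no visible nuclear material, with matrix and thickness close to native. If you see nuclei in a thin wall, look at drainage before adding time. Then find the shortest SDS exposure that clears them.

Sixth, measure dry weight, because the customary DNA limit of 50 ng/mg refers to dry tissue. Divide the wet value by one minus the water fraction. At 80% water, that multiplies your number by five, so you may need a nuclease step.

Finally, test a scaffold extract for cytotoxicity before seeding. And if they someday need a closed bladder, they must validate another way to drain it freely.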